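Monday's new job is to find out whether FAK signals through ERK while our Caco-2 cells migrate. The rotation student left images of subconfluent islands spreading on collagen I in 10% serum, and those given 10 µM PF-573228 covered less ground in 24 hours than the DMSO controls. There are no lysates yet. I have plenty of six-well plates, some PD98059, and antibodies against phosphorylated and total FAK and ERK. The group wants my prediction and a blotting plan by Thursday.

My prediction is that pY397 will fall and phospho-ERK will rise. The textbook arrow suggests a drop, and buffering by serum suggests little change, but both overlook overshoot. For Caco-2 cells grown this way, a reasonable starting expectation is nearly half again as much phospho-ERK after an hour and about double after a day, even with migration slowed.

That expectation rests on narrow evidence. FAK inhibitors reduce ERK phosphorylation in some lines and leave it unchanged in others, so the design has to reveal any of these outcomes.

First, I will plate islands exactly as the student did and give DMSO, PF-573228 or 10 µM PD98059 on the same exposure schedule as the imaging. A pilot will tell me how many replicates the noisy late ERK signal needs.

Second, and above all, I will lyse every group, including DMSO, at one hour and again at 24 hours. An early blot alone would miss a rebound, while a late one alone could make PD98059 look inactive after it had worked initially.

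Third, I will use all four antibodies on every lysate, because blocking MEK can increase FAK phosphorylation. Whether PF-573228 worked will be decided by pY397.

Fourth, I will divide each phospho signal by its total, then divide that by the same ratio for DMSO at that time. All tests will be two-sided.

Fifth, if a response changes sign, I will add harvests at perhaps four, eight and twelve hours and compare spreading over those windows. Slowing under PD98059 might reflect only the early blockade.

Finally, I will follow any overshoot with a range of doses and FAK siRNA or a chemically unrelated inhibitor. Agreement would point to FAK itself. Reduced ERK phosphatase expression is an appealing explanation, but it is untested, and I cannot yet exclude another target at this dose.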